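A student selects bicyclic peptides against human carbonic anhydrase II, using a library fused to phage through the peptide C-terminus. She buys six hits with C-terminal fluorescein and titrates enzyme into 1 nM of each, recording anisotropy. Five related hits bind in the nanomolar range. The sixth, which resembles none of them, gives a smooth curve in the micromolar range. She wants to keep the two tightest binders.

**1. Can she eliminate the sixth hit?**

No, because she has measured only its conjugate. A dye can obstruct binding even at a terminus that tolerated phage, enough to make the best hit look worst. The frequency of this is unknown, and dropping this hit would lose an entire family.

**2. How can she test for a dye effect?**

She should obtain matching N-terminally labelled and unlabelled peptides. For each labelled form, she fits anisotropy to the bound fraction f = [S − √(S² − 4RL)]/(2L), where R is total enzyme, L is total labelled peptide and S = R + L + Kd. A gap between positions far exceeding replicate scatter suggests interference. Neither end is known to be generally safer.

**3. Which numbers should decide her choice?**

The unlabelled affinities should decide it. Surface plasmon resonance suits this case, since the unrelated hit might bind elsewhere and fail to displace the others in a competition assay. She eliminates the sixth as weak only if its unlabelled form is weak too.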